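When a vesicle stains for all forms of a protein but not for its precursor, it is tempting to declare the contents cleaved. Yet the pattern also occurs in cells with no detectable cleaved protein. The precursor may be there, its identifying segment hidden by a fold or partner.

Chemical labels can be fooled too. Biotin tagging of external lysines suggests that little of the mouse protein TMC1 reaches the cell surface, even when it arrives and carries current. Its lysines are probably pressed against the membrane or tied up in salt bridges. Both methods treat an unavailable site as a missing molecule.

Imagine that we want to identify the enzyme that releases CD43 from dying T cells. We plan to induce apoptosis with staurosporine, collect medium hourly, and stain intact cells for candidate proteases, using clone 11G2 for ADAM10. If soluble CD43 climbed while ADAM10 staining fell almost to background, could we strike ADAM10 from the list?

This would be another argument from a silent probe, applied to cells whose surface is being rearranged. The 11G2 epitope matches the precursor's segment, and, like TMC1's lysines, it has a membrane close enough to hide against. We could dismiss the very enzyme doing the work.

ADAM10-dependent CD43 shedding does rise in apoptotic T cells as 11G2 staining all but disappears. Newly exposed phosphatidylserine probably pulls the epitope too close to the membrane, although that explanation rests on indirect evidence. This antibody alone therefore cannot say whether dying cells carry less ADAM10 than live ones. Test the enzyme's role by measuring CD43 release with and without the ADAM10 inhibitor GI254023X. Because activity does not measure amount, assess abundance separately. Surface-biotinylate equal numbers of sorted, intact live and apoptotic cells, capture the labelled proteins, and blot denatured mature ADAM10 alongside no-biotin and cytosolic-protein controls.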